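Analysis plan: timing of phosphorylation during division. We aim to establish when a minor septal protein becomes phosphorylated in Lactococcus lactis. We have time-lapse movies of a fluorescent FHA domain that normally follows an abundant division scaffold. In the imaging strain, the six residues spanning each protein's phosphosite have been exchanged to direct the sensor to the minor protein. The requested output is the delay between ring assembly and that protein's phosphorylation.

The usual analysis would take the onset of septal fluorescence as the minor protein's phosphorylation time. That could time the wrong protein, because the scaffold may keep the sensor through contacts outside the exchanged residues, or by supplying most of the accessible phosphothreonine. We will therefore identify the signal's source first.

1. We will confirm that both chimeras are phosphorylated, replace each phosphothreonine separately with alanine, and measure recruitment and morphology in the imaging medium.
2. If the scaffold still recruits, we will model the sensor with both whole phosphoproteins. Contacts unique to the scaffold will be mutated in the scaffold, the sensor, and both, with checks on phosphorylation, sensor level, and aggregates.
3. We will compare FHA domains with different peptide preferences. Shared dependence on the scaffold would suggest, without proving, that availability governs recruitment.

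We will report a delay only if the signal requires the kinase and the minor protein's threonine in the strain being timed. No retargeting strategy is established, so these movies may be unable to answer the question.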